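A measurement that sorts by one property merges everything that shares that property.

In capillary electrophoresis, free plasmid DNA can travel at the same speed as the lipid particles meant to enclose it. With no separate DNA peak, packaging looks complete. Suppressing the electrically driven bulk flow and reversing the voltage brings the free DNA out on its own.

On a western blot, one antibody against RUFY1 binds an unrelated protein of the same size as RUFY1's short form. Including that band exaggerates abundance, so only the validated upper band is measured. Both remedies take the reading where the target stands alone.

**Exercise**

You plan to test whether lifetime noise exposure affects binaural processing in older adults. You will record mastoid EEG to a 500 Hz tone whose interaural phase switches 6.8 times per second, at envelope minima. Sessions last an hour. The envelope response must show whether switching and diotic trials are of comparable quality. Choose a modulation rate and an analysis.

**Solution**

A spectrum sorts only by frequency, so two responses in one bin become one peak. Switching regularly at envelope minima makes the modulation rate a multiple of the switch rate. A harmonic of the switching response therefore sits under the envelope response, as the plasmid sits under the particles, or the unrelated protein at the short form's position.

At the conventional 40.8 Hz, expect somewhat larger amplitudes with switching, even though isolated phase changes suppress this response. The sixth harmonic may be responsible, and equally good recordings would look unequal.

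Here the two signals cannot be pulled apart, so move to where the unwanted one is weak. Choose 81.6 Hz, where limited evidence suggests that the twelfth harmonic is too faint to matter. Interleave diotic trials with equally large phase jumps in both ears. Use five-second epochs, each holding 34 switches, and average complex spectra before taking magnitudes. Check that switching adds no appreciable peaks at 74.8 and 88.4 Hz, and then compare envelope amplitudes.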